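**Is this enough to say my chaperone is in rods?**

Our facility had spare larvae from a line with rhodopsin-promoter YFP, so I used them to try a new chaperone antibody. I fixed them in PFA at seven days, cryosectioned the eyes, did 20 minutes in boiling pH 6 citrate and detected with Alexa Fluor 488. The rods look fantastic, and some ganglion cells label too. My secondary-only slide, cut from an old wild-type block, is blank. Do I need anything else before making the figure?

**Best answer**

Yes, because your rods might look just as good with no antibody at all. People often expect boiling to destroy every fluorescent protein. It can quench GFP in fixed retinal sections, yet rod YFP can remain bright, and your 488 settings collect it. Smooth cytoplasmic labelling fits either a chaperone or the reporter. Your blank slide cannot settle this, because that fish never had YFP.

Here is what I would do.

1. Image unstained transgenic sections at the exposure you used for the antibody. Put them through your exact retrieval and image them again. Treat a non-transgenic sibling alongside them to show the autofluorescence level.
2. Unless the rods fade to that level, move the chaperone to Alexa Fluor 647 and put no dye in the green channel. This is the change that matters most, and the YFP then gives you a free rod marker. If you cannot image far-red, stain non-transgenic siblings.
3. Redo the secondary-only control on the YFP line, with matching treatment and settings.
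4. Claim rod expression only when it shows in far-red or in non-transgenic tissue and goes away without the primary. Until then, it is undetermined. The ganglion cells lack the reporter, so their signal may be real, although a new antibody still needs validation.

Don't count on lithium borohydride and bright light to rescue the green channel. YFP can survive that too, as can DsRed, which causes the same trouble with 555 dyes. If you later add staining rounds, keep the reporter's channel reserved in all of them.

Bear in mind that this rests on qualitative observations in a few larval lines, and not every lab sees the same thing. Step 1 tells you what happens in your hands. If it shows complete quenching, you are free to use 488.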